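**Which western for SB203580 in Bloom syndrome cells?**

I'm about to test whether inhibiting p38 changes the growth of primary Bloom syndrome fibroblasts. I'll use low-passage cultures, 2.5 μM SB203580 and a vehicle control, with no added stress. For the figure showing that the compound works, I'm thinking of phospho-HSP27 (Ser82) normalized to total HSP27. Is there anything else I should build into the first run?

Build in a total MK2 blot. In young, cycling fibroblasts from Rothmund–Thomson syndrome, another RecQ helicase disorder, your dose removes activated MK2 with no fall in phospho-HSP27. Anyone watching HSP27 alone there could abandon an active drug. That doesn't establish the same behavior in Bloom cells, but it is a good reason to compare both markers before trusting one.

1. Give each strain fresh SB203580 or DMSO every day, and collect the cells while they are young and proliferating.
2. Prepare two reference samples. Expose an extra inhibitor-free dish to 30 μM anisomycin for 45 minutes, and treat a portion of control lysate with phosphatase, leaving phosphatase inhibitors out of that portion.
3. Probe for total MK2 and look for a pair of bands in the vehicle lane. If there is no pair, you can't draw a conclusion from this test.
4. Use the references to identify activated MK2, because isoforms can produce a pair too. You want the higher band that anisomycin enhances and phosphatase eliminates.
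5. See whether SB203580 removes that band and leaves the lower one. If so, the compound is acting. If not, check the stock, dilution and schedule.
6. Measure phospho-HSP27 over total HSP27 in the same samples, and see whether it follows MK2.

Should the two disagree, resist turning up the concentration. You would risk inhibiting other kinases, JNK among them, and any growth effect would be harder to attribute to p38.

Word the legend carefully as well. Even in Rothmund–Thomson cells, it is unresolved whether the remaining phosphorylation comes from a separate pathway or from a little surviving p38 activity, so a missing MK2 band doesn't justify writing "completely inhibited."

For strains in which both markers clearly fall on your schedule, use the HSP27 figure you planned. For those in which only the MK2 band goes, show MK2 and carry on at 2.5 μM.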